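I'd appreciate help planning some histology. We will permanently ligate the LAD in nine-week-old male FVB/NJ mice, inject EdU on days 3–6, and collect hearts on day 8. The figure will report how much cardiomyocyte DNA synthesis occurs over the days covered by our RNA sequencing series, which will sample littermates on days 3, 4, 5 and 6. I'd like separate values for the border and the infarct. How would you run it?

A nucleus becomes EdU positive when it copies DNA in the short period after an injection, so the final count reflects the days on which you dosed. That causes trouble when a first-week count is taken to represent the whole injury response. In young adult males of this strain, labeling after permanent ligation is greatest around days 12–15, and the first week shows about a tenth as much or less.

Your figure, however, is about days 3–6, the period being sequenced. Your injections cover exactly that interval, and later ones would measure something your expression data do not describe.

Give 200 µg EdU intraperitoneally at the same hour on each of the four days. After collection, use Tnnt2 intronic RNAscope to pick out cardiomyocyte nuclei, and confirm delivery and staining by looking for labeled interstitial cells. Positives will be rare, so score many coded sections and show raw counts beside each zone's percentage. Title the panel "Cardiomyocyte DNA synthesis on days 3–6," and keep the schedule you proposed.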